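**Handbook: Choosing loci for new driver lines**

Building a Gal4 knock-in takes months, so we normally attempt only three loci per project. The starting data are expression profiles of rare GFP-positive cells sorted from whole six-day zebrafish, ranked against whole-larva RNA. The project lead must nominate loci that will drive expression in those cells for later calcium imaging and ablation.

The highest ratios in these data can come from a few co-sorted cells with abundant, organ-exclusive transcripts, especially pancreatic enzymes. GFP-versus-PE gating and microscopy can miss them, so choosing the top three loci could give you three pancreas drivers.

1. Look up each leading gene's home tissue. Withhold groups from an unrelated organ, and genes correlated with them across replicates, because they suggest carryover.
2. Mark where established, target-restricted genes fall and shortlist down to there. Background flattens the ratios of modest transcripts, so suitable loci may be far from the top.
3. Stain intact larvae by in situ hybridization for about a dozen candidates across that span, since many will disappoint. Amplifying the sorted RNA again cannot identify the source cells.
4. Design knock-ins only for loci with specific staining, because ablation would also hit other expressing tissues.
5. If you must sort again and digestive genes were prominent, remove the viscera first. This is a reasoned precaution, so verify by qPCR that trypsin, elastase and chymotrypsinogen have fallen.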